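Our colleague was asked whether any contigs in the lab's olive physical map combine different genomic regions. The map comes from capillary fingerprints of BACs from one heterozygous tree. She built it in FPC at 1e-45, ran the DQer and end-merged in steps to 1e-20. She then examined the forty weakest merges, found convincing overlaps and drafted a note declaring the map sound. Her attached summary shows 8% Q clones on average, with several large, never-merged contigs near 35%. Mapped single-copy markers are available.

The note is premature, because the audit skipped the strongest suspects. Those never-merged contigs carry about four times the average share of questionable clones. DQing does not clear them, since it merely reassembles at tighter cutoffs. Unrelated regions sharing many bands can join in the first build and usually stay joined even at 1e-60.

She should sort all final contigs by Q clones divided by total clones and begin above about 20%, or twice her average, discounting tiny contigs with one Q. Contigs with linkage group conflicts belong on the list too, with Q-rich ones first.

Next she should test single-copy markers on several clones from each part. A chimera call needs at least two clones on one chromosome and two on another, although distant clusters on one chromosome also deserve attention. A lone dissenting clone should be removed or reassigned. Confirmed chimeras that resist rebuilding need cutting by hand, guided by the markers.

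Q fraction alone never justifies a cut, and its record elsewhere is mixed. Testing random low-Q contigs alongside will show whether it helps in olive.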